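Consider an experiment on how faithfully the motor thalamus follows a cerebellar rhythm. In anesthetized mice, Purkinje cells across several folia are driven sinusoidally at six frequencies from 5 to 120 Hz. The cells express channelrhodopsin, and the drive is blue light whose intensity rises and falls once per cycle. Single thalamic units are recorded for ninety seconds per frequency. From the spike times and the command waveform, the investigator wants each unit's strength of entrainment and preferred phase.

The choice of score depends on how the stimulus reaches the cells. When alternating electric current crosses folded cerebellar cortex, differently oriented Purkinje cells can be excited on opposite half-cycles. Downstream spikes may then form two opposing peaks that cancel in a vector average, and locking must also be measured on doubled phases. Here the drive is light. Channelrhodopsin depolarizes an illuminated cell whichever way it faces, so all the cells are driven in the same part of the cycle. That source of cancellation is absent, and the ordinary phase-locking value (PLV) is appropriate.

First, assign each spike a phase θ = 2πf(t − t0), where f is the stimulus frequency, t is the spike time and t0 is the start of that cycle. Use the same landmark on the command waveform throughout.

Second, plot the phase histogram for each unit and frequency, as with any circular data, and confirm that the unit remained well isolated.

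Third, average the N phase vectors to obtain z = mean(exp(iθ)). The PLV is |z|, which runs from zero to one, and the preferred phase is the angle of z.

Fourth, apply the Rayleigh test. With a reasonably large number of independent spikes, p is approximately exp(−N × PLV²), which puts the 1% level near 2.1/√N. Correct for testing six frequencies. Because bursts violate independence, check the chance level by recomputing phases with false cycle lengths unrelated to the stimulus or its harmonics.

Fifth, if spike counts differ greatly between conditions, compare pairwise phase consistency, (N × PLV² − 1)/(N − 1), which avoids the upward bias of PLV in small samples.

Finally, plot locking strength against frequency and report preferred phases for the significant responses. The peak of this curve can be read in the usual way, as the tested frequency that the unit follows best.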